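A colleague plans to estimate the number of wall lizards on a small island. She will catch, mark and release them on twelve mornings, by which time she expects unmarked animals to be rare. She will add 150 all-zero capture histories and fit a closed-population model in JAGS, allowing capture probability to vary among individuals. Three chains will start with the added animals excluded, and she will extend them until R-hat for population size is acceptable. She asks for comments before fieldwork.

Add a fourth chain that starts with all 150 extra lizards included, and compare it with the others before extending anything.

The reason comes from a closely related model. When simulated communities are fitted in JAGS without predictors, using a Beta(0.001, 1) inclusion prior and unseen species initially excluded, richness has its worst R-hat values where almost every species was found. These can persist in the retained tail of a very long run. Her model counts individuals through the same kind of inclusion indicator, and she expects to catch nearly all of them. That does not establish that her chains will misbehave, but it is good reason to look.

She should give the fourth chain the same burn-in as the rest, and save population size, mean capture probability and the spread of capture probability among animals. If R-hat for population size stays over 1.1, she should view each trace by itself and then tabulate how often each chain visits each total. A pooled histogram could make chains parked at different totals look like ordinary uncertainty.

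Next she should examine convergence of the two capture parameters separately. Good behaviour there would help locate the difficulty, but would not validate the population interval.

If chains remain apart for long spells, or the fourth gives a different answer, she should say so and withhold trust in the interval. The first thing worth trying, with no promise of success, is to sum out the indicators. Each all-zero history then contributes (1 − ψ) + ψq to the likelihood, where ψ is the inclusion probability and q is the chance that a real lizard evades all twelve sessions.

The plan can go ahead with this amendment. She should publish the population distribution, with its R-hat, if the capture parameters converge and all four chains settle close to the number marked, with only short trips above it.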